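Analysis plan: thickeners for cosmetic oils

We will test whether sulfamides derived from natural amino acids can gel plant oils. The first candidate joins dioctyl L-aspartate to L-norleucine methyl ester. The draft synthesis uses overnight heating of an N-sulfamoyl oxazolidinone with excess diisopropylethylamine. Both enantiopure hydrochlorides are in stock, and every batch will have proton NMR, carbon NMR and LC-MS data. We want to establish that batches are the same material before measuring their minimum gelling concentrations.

The primary measure of batch identity will be the diastereomer ratio. Extended heating with base can scramble amino ester centres, and diastereomers may pack differently in a gel despite having identical masses. Any batch made by the draft route will be examined on the expectation that it may show two full sets of signals. With independent inversion fractions p and q, the unwanted share is p(1−q) + q(1−p), approaching half on racemization. Acid washing will not reduce it.

Test batches will therefore be made as follows:

1. We will heat the norleucine salt, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride and no base for 24 hours between 60 °C and reflux, scrubbing the acidic gases.
2. We will evaporate, stir with ether for one hour, filter and concentrate to obtain the sulfamoyl chloride.
3. We will immediately combine it, at about 0.14 M in dichloromethane, with 1.1 equivalents of the aspartate salt. After ice cooling, we will add 1.3 equivalents of triethylamine, with further cold additions toward 2.1 if conversion stops.
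4. After 30 minutes at room temperature, we will wash with 1 M hydrochloric acid and brine, reserve a crude sample and chromatograph the rest.

Crude and purified samples will receive the same analysis. We will search the α, β and carbonyl carbon regions for close pairs, recognizing that some may coincide. Ratios will come from resolved methoxy integrals or HPLC. A single peak will count as evidence only after a spike of the D-norleucine analogue has been shown to separate. LC-MS will distinguish epimers from symmetrical sulfamides, and chiral HPLC will establish enantiomeric purity.

The risk is inferred from limited observations on aspartate and glutamate derivatives, with no test of the cause. We will accordingly report a measured ratio beside every gelling concentration, whichever route supplied the batch.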